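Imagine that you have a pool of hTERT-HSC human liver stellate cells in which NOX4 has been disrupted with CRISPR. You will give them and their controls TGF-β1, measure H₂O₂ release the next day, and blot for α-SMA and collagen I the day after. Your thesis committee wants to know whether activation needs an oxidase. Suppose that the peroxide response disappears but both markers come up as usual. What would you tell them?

It is tempting to say that no oxidase is needed, but one knockout cannot establish that. In these pools, losing NOX4 removes the induced rise in H₂O₂, yet the resting level is higher, and NOX1 keeps activation going. You would miss this on an expression profile, because NOX1 does the job without going up. Results differ between labs, so you must check your own pool.

Give both genotypes scrambled or NOX1 siRNA, and confirm that the protein is lost. A transient knockdown will do. Then add vehicle or 2 ng/mL TGF-β1, read Amplex Red at 24 hours, and collect the markers at 48.

Now, watch the arithmetic. Divide the amount of H₂O₂ by milligrams of protein and by hours of collection, and compare those rates directly. If you set each genotype's vehicle to one, you erase the very baseline you need to see.

When either loss alone spares induction and the two together impair it, tell your committee that the oxidases are redundant. Hold your answer until you have that double depletion.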